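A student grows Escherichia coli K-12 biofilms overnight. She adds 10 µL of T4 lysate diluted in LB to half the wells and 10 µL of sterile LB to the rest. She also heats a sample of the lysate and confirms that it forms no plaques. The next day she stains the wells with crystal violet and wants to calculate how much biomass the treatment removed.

1. When is the usual division by control wells flawed?

It can mislead when those wells receive heat-inactivated phage, which may increase biofilm and so exaggerate removal. Evidence is mixed, so check any such control against plain medium.

2. Does that concern apply to her plate?

It does not. Her controls received an equal volume of LB, and the heated sample went only into a plaque test.

3. What should she calculate?

Using blank-corrected means, she should report 100 × (control − treated) / control as the percentage removed by the lysate.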